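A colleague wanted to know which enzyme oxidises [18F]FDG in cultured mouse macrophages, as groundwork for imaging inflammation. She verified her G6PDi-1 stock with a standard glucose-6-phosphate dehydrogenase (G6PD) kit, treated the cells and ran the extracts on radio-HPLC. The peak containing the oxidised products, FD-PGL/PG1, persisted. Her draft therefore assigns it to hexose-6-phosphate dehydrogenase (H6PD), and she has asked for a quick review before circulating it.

The assignment is premature. The kit shows that the drug blocks oxidation of glucose-6-phosphate, whereas the peak comes from FDG-6-phosphate, and an inhibitor's effect need not carry over. Both G6PDi-1 and DHEA can increase tracer uptake and FD-PGL/PG1 in cells where depleting G6PD removes most of the peak and depleting H6PD hardly touches it. A surviving peak therefore leaves G6PD very much in contention.

The essential revision is to knock down each enzyme on its own. She should immunoblot both proteins to choose the labelling day, probably the third, then give tracer for one hour in 1 g/L glucose. Against control cells, she should compare the peak's share of total peak area, and that share multiplied by uptake per cell. H6PD belongs in her conclusion only if its knockdown lowers the product.

She should also test lysates on each of the two sugar phosphates, with drug and with vehicle. This behaviour rests on limited work in cancer cells, and reports conflict, so these checks must decide whether it applies to macrophages.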